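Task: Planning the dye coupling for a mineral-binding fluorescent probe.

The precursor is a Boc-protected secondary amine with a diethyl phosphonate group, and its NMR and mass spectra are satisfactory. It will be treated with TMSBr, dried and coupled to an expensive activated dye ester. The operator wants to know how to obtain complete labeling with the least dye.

Add 3-mercaptopropyl silica and triethylamine to the deprotection, at three to four equivalents each of thiol and base in dry acetonitrile, before introducing about eight equivalents of TMSBr cold. Otherwise, liberated ethyl bromide can convert the amine into a tertiary amine that no excess of dye will label. Base-free conditions at room temperature do not reliably prevent this. After cleavage at room temperature, filter, hydrolyze with aqueous methanol and desalt. Experience covers only one compound family, so check a small batch for M+28 and N-ethyl signals before committing dye.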